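A cloning strain is meant to hand back faithful copies of your plasmid. Give it a complete bacterial defence system against phage, though, and every colony may return a broken version, possibly because the working system harms that host. Whenever a construct is costly, picking colonies can mean picking exceptions.

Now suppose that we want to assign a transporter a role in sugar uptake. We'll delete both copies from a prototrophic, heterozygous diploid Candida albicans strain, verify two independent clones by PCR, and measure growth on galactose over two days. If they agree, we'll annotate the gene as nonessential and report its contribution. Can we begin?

We too will see only what forms a colony. Our burden is the deletion, and the exceptional cell may be one that has become homozygous along most of a chromosome. Such loss of heterozygosity can turn up in every Candida null, perhaps because the others die, and locus PCR misses it. We might call an essential gene dispensable, and credit it with a growth change, in either direction, caused by thousands of other variants.

Unlike plasmid damage, this lies outside the construct, so sequence whole genomes: the immediate parent, both nulls, and control edits made the same way. Look for stretches where allele fractions move from one half to zero or one. If both nulls have long stretches, claim viability only in that background, and test the galactose phenotype against each null's own add-back.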